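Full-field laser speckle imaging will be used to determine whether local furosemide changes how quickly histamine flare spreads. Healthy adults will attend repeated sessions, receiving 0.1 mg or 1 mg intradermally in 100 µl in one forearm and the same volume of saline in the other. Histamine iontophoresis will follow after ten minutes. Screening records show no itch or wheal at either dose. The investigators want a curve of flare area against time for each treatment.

A perfusion image taken after two interventions records the vascular response to both. Injection can weakly excite nociceptors, and the solution may act on vessels directly, all without itch or wheal. By laser Doppler, saline at this volume gives around 3 cm² of flare, to which 1 mg furosemide adds 3–4 cm². An apparently faster histamine response could thus be a flare already under way. Evidence for these sizes is limited and laboratories report differing effects, so the first step checks them on our instrument.

1. We will begin with pilot sessions without histamine, pairing each dose with saline on the opposite arm. Itch and wheal will be scored separately from perfusion.
2. We will image about 25 cm² before injection and at every minute for ten minutes, continuing through the period that histamine would occupy.
3. Each site's threshold will be its pre-injection pixel mean plus two standard deviations. Area will equal the count of contiguous pixels above threshold around the injection, times the area of one pixel.
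4. We will plot furosemide minus saline within participants over time and check whether it increases with dose. The variability of these differences will guide enrolment.
5. The main study will include each injection with and without histamine. At each dose and matched time, the interaction will be (furosemide with histamine − saline with histamine) − (furosemide only − saline only).

If the curves separate by a similar amount with and without histamine, we will not claim sensitisation. Any interaction will be treated as tentative, because overlapping areas need not combine linearly.

Nor will extra flare be attributed to blockade of the NKCC1 transporter. Furosemide solution is alkaline, which saline does not control for. A pH-matched vehicle would help examine that explanation, and a locally anaesthetised site would help test whether nerves are involved.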